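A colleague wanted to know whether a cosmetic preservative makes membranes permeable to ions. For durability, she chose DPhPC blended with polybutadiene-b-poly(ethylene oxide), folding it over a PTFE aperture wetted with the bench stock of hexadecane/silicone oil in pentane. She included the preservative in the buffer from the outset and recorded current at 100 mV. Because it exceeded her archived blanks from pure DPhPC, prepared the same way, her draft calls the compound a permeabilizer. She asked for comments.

Current in such a recording is the sum of ions crossing the membrane and ions slipping past its edge, where pretreatment oil remains after the pentane evaporates. How well the assembly insulates depends on the pairing of oil and membrane. DPhPC seals with or without silicone oil, whereas this hybrid reportedly leaks with it. Her blanks therefore cannot show that the preservative did anything.

She should start over with silicone-free equipment and pretreat with 4% v/v hexadecane in pentane, allowing two minutes for evaporation. Once each hybrid has settled for five to ten minutes in plain buffer, she should exclude an oil plug by capacitance and obtain G = [I(V) − I(0)]/V, looking for under roughly 0.1 nS. Only then should she add preservative, comparing each membrane with its own baseline.

Neither the size nor the mechanism of the oil effect is established. She can check it by crossing both compositions with both oils, using several preservative-free membranes apiece. A leak unique to hybrids with silicone oil would confirm the mismatch.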